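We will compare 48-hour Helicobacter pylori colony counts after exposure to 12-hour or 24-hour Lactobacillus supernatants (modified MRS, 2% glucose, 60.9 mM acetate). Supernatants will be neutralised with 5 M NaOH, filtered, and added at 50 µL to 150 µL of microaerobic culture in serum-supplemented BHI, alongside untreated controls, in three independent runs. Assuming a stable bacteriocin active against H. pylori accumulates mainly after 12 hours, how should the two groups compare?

Lactic and acetic acids inhibit bacteria mainly by lowering pH and crossing membranes in their undissociated form. Neutralisation largely removes both effects but leaves the sodium salts, so could extra sodium lactate in the older supernatant mimic a bacteriocin? Fermenting all of the 2% glucose would yield roughly 220 mM lactate, or 55 mM after our fourfold dilution. Much of that will already be present at 12 hours, leaving a difference of perhaps 10 to 30 mM. At pH 7, less than 0.1% is undissociated, the added salt is modest beside that in BHI, and H. pylori can use lactate as a nutrient. Acetate from the medium, about 15 mM after dilution, is common to both groups. These salts are unlikely to separate the counts appreciably.

We therefore expect clearly fewer colonies with the 24-hour supernatant, while the 12-hour supernatant should give counts closer to the untreated controls. A consistent gap across the three runs will be read as late accumulation of an inhibitor that works at neutral pH, as expected of the bacteriocin.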